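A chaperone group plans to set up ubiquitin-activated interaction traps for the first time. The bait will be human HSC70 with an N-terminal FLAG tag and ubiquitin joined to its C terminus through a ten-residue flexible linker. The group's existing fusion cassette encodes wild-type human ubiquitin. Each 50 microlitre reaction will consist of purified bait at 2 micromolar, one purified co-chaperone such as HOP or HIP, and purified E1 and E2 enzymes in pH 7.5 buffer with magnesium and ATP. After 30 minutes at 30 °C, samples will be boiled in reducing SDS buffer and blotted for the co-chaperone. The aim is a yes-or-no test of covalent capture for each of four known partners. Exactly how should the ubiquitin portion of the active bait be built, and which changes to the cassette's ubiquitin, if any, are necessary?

The trap works when E1 activates ubiquitin's terminal carboxylate and passes it to E2, whose thioester is then attacked by a lysine on the bound partner. Your fusion must therefore end exactly at Gly76. Ubiquitin precursors are trimmed in cells, but your reaction has no protease to remove trailing residues.

Would wild-type ubiquitin cause trouble? A protease-resistant substitution such as L73P protects conjugates from deubiquitinases, but you are adding none, and altering the tail could impair charging. An I44A substitution reduces recognition by ubiquitin-binding proteins, but you have no lysate full of these, and it too could compromise the enzymatic steps.

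Removing lysines has a stronger case, because some E2s could join one bait to another's ubiquitin. However, there is no proteasome to destroy the products and no free ubiquitin to extend chains. Bait oligomers might consume some reagent, but they will appear on your blot only if attached to the co-chaperone, which still counts as capture. HSC70 would also retain its own lysines. Boiling in reducing buffer removes thioesters while preserving the isopeptide bond, so the readout needs no mutation either.

The remaining concern is whether HSC70 tolerates a C-terminal fusion. HOP recognizes its terminal EEVD motif, including the free carboxylate that your linker eliminates, whereas HIP binds the ATPase domain. Capture of HOP and similar partners could therefore be weakened. Secondary contacts and irreversible trapping at 2 micromolar bait may compensate, but no ubiquitin mutation would restore that terminus.

Build the active bait with full-length wild-type ubiquitin, residues 1 to 76, in frame after the linker, with both terminal glycines intact and a stop codon immediately after Gly76. No substitutions are necessary. I am confident of that design, though less sure that all four partners will react. Expect captured co-chaperone to shift upward by roughly the mass of the bait. Run a bait lacking the terminal glycines as the negative control, and treat a negative result for any EEVD-dependent partner as inconclusive.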